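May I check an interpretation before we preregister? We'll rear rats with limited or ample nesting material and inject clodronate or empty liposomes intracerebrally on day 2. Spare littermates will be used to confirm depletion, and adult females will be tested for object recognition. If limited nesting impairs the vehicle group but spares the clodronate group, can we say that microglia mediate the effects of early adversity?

Most reviewers will ask whether the cells really disappeared, which your littermates will answer. The harder problem is that you only ever observe adversity together with a delivery procedure. When delivery itself affects the candidate cells, it may supply a second hit, and deleting the cells can't reveal whether one hit would have sufficed.

Empty liposomes appear to shift microglial morphology in pups this young. A resulting vulnerability to stress is unproven, but your whole deficit could depend on it, making the rescue misleading.

As designed, you could write: "Limited nesting impaired recognition in females given empty liposomes, and depletion prevented this. The deficit may require stress combined with liposomes or the procedure." For the broader claim, register saline and uninjected groups in both nesting conditions, and require a similar deficit across the three controls that diminishes with clodronate.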